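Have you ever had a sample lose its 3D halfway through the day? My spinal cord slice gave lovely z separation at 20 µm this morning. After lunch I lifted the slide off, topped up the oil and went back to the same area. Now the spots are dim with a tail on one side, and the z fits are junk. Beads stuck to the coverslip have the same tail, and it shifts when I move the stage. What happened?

You most likely trapped an air bubble in the oil when you put the slide back. A bubble blocks and distorts part of the light cone, giving dim, lopsided spots that no longer match the z calibration. The coverslip beads show that the fault lies outside the tissue, and a tail that shifts with the stage fits a bubble being dragged around.

To confirm it, look at the back focal plane with a Bertrand lens, or pull an eyepiece and look down the tube, using transmitted light with the lasers shuttered. A bubble appears as a dark-edged circle or a bite out of the pupil.

Clean all the oil off both the objective and the coverslip with lens tissue and an approved solvent, since topping up again rarely clears it. Apply one fresh drop, letting any air in the nozzle escape onto a tissue first, and raise the objective slowly into contact. This also cures the next possibility, which is streaks from mixing two different oils or from mounting buffer getting into the oil.

If the pupil is clear and the tail persists, reseat the slide. Resting on a holder edge or a bead of sealant tilts the coverslip, although that usually gives a tail with a fixed direction. Tilt also shows up as a steady change in bead focus as you travel across the glass. Should that fail, try a separate bead slide. Good spots there point to a cracked or lifted sample coverslip, while bad ones mean the objective's front lens needs inspecting.

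Once the beads look symmetric again, run a short z stack against this morning's calibration, and keep using it if the steps read correctly. Don't recalibrate or adjust any corrective optics around the tail, and retake the affected data. If you are doing STORM and the blinking is still weak afterwards, replace the morning's buffer.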